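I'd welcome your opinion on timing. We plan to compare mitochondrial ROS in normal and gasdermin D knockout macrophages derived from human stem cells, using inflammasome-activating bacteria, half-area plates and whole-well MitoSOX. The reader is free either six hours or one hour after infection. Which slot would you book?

Your treatment can destroy the cells you're measuring, and in one group especially. Whenever casualties lose their signal, the effect is underestimated. In mouse brain, synuclein deposits lacking the standard marker often lie in dying cells, for reasons unknown, so relying on it undercounts death.

I suspect your normal macrophages will be rupturing by six hours, making gasdermin seem unimportant. But one hour may precede the ROS response altogether.

Book six hours, and run both lines with and without 5 mM glycine, added an hour beforehand and maintained throughout. In mouse macrophages it prevents lysis while pores keep working, which can reveal higher wild-type ROS. Your cells need their own check, so confirm that glycine makes lactate dehydrogenase release about equal between lines. If it doesn't, lower the bacterial dose before comparing fluorescence.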